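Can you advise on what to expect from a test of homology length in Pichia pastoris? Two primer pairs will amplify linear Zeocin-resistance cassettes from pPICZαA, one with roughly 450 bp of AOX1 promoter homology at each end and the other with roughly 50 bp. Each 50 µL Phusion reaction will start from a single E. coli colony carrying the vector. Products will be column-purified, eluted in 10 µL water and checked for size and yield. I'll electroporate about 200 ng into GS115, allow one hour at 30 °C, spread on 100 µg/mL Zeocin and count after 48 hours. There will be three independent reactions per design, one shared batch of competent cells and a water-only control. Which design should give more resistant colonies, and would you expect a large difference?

Let's follow a cell after the pulse. It reseals, takes DNA into its nucleus and has an hour to begin making resistance protein before Zeocin starts breaking its chromosomes. That short recovery and the 48-hour count will miss some transformants, but should affect both designs similarly.

Could it become resistant from carried-over template? A colony supplies roughly nanograms of plasmid at most, which is circular, cannot replicate in Pichia and integrates poorly. Against 200 ng of linear product, we expect negligible background, and bacterial chromosomal DNA adds no resistance.

Next, the cell must deal with the DNA ends. Arms of 450 bp support recombination at AOX1 reasonably well, whereas 50 bp arms work poorly in Pichia. However, the cell also readily inserts DNA by non-homologous end joining, which confers resistance too. This gives the short design a baseline, helped slightly by its having more molecules per 200 ng.

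We should therefore expect more colonies with 450 bp arms, roughly severalfold and perhaps tenfold, with the 50 bp design still yielding some, mostly from random insertion. Recount at three to four days and use junction PCR, because colony totals will probably understate the difference in correct targeting.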